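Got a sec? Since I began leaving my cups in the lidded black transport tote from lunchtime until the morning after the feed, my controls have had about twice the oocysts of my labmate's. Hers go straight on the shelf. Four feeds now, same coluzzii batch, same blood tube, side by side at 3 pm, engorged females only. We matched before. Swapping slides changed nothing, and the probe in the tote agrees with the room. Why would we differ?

It's most likely the darkness. Your mosquitoes spend the hours before and after the feed in the dark, while hers stay lit until the room's dusk. Keeping coluzzii dark from a few hours before a feed until the next morning can raise both falciparum prevalence and oocyst numbers, even when you feed at the same hour and keep only engorged females. Four paired feeds make chance unlikely, though they don't tell you the mechanism.

There are three explanations worth separating:

- Darkness may make the mosquitoes more susceptible, giving more oocysts from equal meals. This is my bet, though how it works and which hours matter are unknown.
- Darkness beforehand may encourage bigger meals, which picking engorged females won't rule out. This is less likely, but measure haemoglobin in about ten per group straight after feeding.
- The tote may shelter them from draughts and passing people, or hold humidity if your probe only reads temperature. A clear tote should then work as well.

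Next feed, randomise one batch among the black tote, a similar clear tote and the open shelf. Add two groups that go in the black tote only before or only after feeding, to find the window that matters. Use two cups per condition, aiming for 20 to 25 dissections each, with one person handling everything and feeder positions shuffled. Count blind on day 7 or 8 and repeat with two more cultures, since mosquitoes sharing a cup aren't independent replicates.

If black beats clear, it's light, and you can both adopt the tote or a dark incubator with fixed times in and out. Use three hours of darkness before the feed, foil over the cups during it and about 18 hours afterwards, then return to the normal cycle. If both totes beat the shelf equally, it's the enclosure, and the same fix works. If all groups match, swap cups and sorting duties with your labmate, since a stricter idea of "engorged" could raise your counts.

Meanwhile, keep every test cup under the same lighting and other conditions as its controls, because a tote control against a shelf sample would show about 50% blocking that isn't there. Note the date you started, and recheck your reference antibody before pooling old and new results.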